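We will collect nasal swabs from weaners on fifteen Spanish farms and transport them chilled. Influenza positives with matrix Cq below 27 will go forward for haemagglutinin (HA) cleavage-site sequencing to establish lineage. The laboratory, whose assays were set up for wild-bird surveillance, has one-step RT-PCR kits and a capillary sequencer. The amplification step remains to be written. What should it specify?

Too little RNA is the usual worry with swabs, but the Cq limit already excludes weak samples. More troubling is that a detection method established in one group will be applied to its relatives. Recognition depends on small local features, and a relative without them looks like an empty sample. Genome searches in Yersinia enterocolitica can likewise miss the gene ail in every carrier, probably because the database's version is too different.

Here the inherited primers would be the database entry, and swine HA the overlooked version. Typing would fall short, and whole lineages might seem absent from these farms.

Universal HA primers validated mainly in birds can leave most European swine swabs untyped, even at low Cq, probably because they fit poorly. Specify a lineage-matched pool instead of another degenerate universal pair. On thin evidence, this lifts cumulative success from about 15% to about 75%, and higher among strong samples.

1. Build separate alignments of recent regional avian-like H1, human-like H1, pandemic H1 and H3.
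2. Choose one pair per lineage, spanning 180–230 bases, with few degenerate positions and well-matched 3′ ends.
3. Combine at 0.2 µM per primer and run 45 cycles, annealing at 55°C.
4. Pilot on every lineage, then amplify the farm samples, gel-purify and sequence.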